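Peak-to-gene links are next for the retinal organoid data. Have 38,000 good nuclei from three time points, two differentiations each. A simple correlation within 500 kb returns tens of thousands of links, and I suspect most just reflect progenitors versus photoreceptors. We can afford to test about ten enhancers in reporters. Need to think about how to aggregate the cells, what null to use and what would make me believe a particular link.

I'll look for links within lineages, since that removes the progenitor versus photoreceptor contrast.

1. I'll build roughly 500 nonoverlapping metacells of 75 nuclei within sample and cell type, then regress out depth, sample and smooth pseudotime. Keeping unadjusted results preserves plausible developmental enhancers.

2. My null will be peaks on other chromosomes, matched for GC and accessibility within that lineage and adjusted identically, at 5% FDR. SCENT is the alternative for populations with too few metacells.

3. I'll believe links that recur in both differentiations and have retinal H3K27ac, contact or CRX/OTX2 binding support, favoring distal peaks within 100 kb.

Reporters get eight candidates, one known enhancer and one accessible unlinked peak. They only establish activity, so the best hits need CRISPRi to confirm their targets.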